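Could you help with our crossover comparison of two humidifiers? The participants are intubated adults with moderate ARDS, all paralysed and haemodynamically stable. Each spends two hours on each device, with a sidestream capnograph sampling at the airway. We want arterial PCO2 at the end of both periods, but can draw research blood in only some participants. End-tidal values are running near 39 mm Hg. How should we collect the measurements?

Measure the breath that follows an inspiratory hold. Ordinary end-tidal values in ARDS run roughly 11 mm Hg low, and more in hypercapnia, so adding a constant could hide a difference between devices.

That gap is not fixed dead-space dilution. A hold with a long exhalation removes it on average, probably because gas mixes, collapsed units reopen and slow units empty.

At the end of each period, confirm that the patient remains stable, passive and able to tolerate a pause. Note the ordinary reading. Keeping inspired oxygen unchanged, set 10 breaths per minute and an inspiratory-to-expiratory ratio of 1:2, which gives a 4-second expiration. Hold at end-inspiration for 10 seconds, then read PCO2 at the end of the first exhalation. Check for a plateau and an effort-free flow trace, and restore the settings without an immediate repeat.

Use that value directly. Expect it to average 1–2 mm Hg above arterial, give or take about 6.5 in individuals. The evidence is thin, so draw your available samples just before holds and check agreement on both humidifiers.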